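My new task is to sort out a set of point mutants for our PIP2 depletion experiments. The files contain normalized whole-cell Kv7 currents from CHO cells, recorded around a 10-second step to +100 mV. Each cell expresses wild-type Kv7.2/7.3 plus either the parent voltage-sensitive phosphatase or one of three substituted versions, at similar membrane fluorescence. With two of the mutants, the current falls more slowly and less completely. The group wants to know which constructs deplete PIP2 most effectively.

Slow Kv7 decay in a mutant series makes me check where the mutations are. When they are in the channel, particularly its calmodulin-binding helices, resistance to depletion can coexist with an increased need for PIP2, perhaps through sluggish lipid exchange. Ranking those channels takes absolute basal currents and their response to PIP5K.

These substitutions are all in the enzyme. Every cell uses the same wild-type channel as its reporter, so channel affinity and exchange kinetics are common to all groups. I can take a slower, smaller decline to mean less effective depletion, and a kinase rescue series would add nothing to this decision.

Normalized traces are fine for the job. I will extract each cell's decay half-time and the fraction of current lost by the end of the pulse, then compare the groups with confidence intervals. The construct giving the fastest, deepest loss goes first. I will label the result as depletion effectiveness at +100 mV, since a single voltage cannot tell me whether a substitution changed catalysis or voltage sensing.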